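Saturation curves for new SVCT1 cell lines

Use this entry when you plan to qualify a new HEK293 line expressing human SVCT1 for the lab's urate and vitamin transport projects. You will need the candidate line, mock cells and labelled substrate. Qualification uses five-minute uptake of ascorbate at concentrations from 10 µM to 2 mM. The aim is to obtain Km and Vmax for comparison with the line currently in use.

1. Make the whole series in Krebs–Ringer at pH 7.4, because ascorbate dissolves readily throughout this range. Millimolar urate is the case that raises a solubility problem, and for it we consider pH 10, where SVCT1 in these cells can maintain five-minute tracer urate uptake. An ascorbate curve has no such need.

2. Prepare solutions just before use and check their pH. Ascorbate oxidises on standing, and adding it as the free acid can lower the pH and reduce transport.

3. Keep sodium and temperature equal across wells, since both affect the rate.

4. Confirm that uptake is linear through five minutes at the lowest and highest concentrations. The fit assumes initial rates.

5. Normalise to protein and subtract mock uptake at each concentration, so that the result reflects the introduced transporter.

6. Fit v = Vmax × S/(Km + S), where S is ascorbate concentration. Run the current line alongside to limit day-to-day variation, and compare the two lines using their pH 7.4 constants.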